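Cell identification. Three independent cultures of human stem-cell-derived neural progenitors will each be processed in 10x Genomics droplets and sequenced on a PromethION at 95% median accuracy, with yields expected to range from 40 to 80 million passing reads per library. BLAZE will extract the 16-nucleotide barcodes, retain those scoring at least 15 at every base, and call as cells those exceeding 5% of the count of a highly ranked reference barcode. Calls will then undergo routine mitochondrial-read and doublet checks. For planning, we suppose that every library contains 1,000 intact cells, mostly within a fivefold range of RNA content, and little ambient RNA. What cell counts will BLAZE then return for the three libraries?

Let's imagine the counts came out wrong even though the mitochondrial and doublet checks looked fine. Those checks only examine barcodes already called, so they can't see real cells dropped at the threshold, and they might pass a spurious copy of a healthy cell. We need to work back to the cutoff and the quality filter.

Could depth be responsible? We have roughly 40,000 to 80,000 reads per cell before filtering. Requiring quality 15 at all sixteen bases will discard many barcodes at this accuracy, but even if only a fifth survived, we would average 8,000 to 16,000 per cell. The cutoff is also relative, so doubling depth doubles the reference, the real cells and the background together. With a fivefold RNA range, a small cell sits at about 20% of the reference, four times the threshold. Counting noise won't bridge that gap in the shallowest library.

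Could the filter treat barcodes unequally? Some sequences, particularly homopolymers, attract lower quality scores, and extra depth wouldn't fix that. However, even a small cell would need about fourfold worse retention than the reference to disappear. That could remove a few small cells with awkward barcodes, but is unlikely to remove a large share.

Going the other way, a false barcode needs 5% of a large cell's count. Errors that survive filtering are scattered across many variants, most absent from the 10x barcode list, and with little ambient RNA, empty droplets should fall far short. Deeper sequencing doesn't improve their relative standing.

So we expect close to 1,000 cells in each of the three libraries, probably slightly fewer, with roughly 950 to 1,000 as a planning estimate. The small shortfall comes from the low-RNA tail and occasional shared droplets. The 80 million read library will give more reads per cell, with essentially the same cell count as the 40 million read one.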